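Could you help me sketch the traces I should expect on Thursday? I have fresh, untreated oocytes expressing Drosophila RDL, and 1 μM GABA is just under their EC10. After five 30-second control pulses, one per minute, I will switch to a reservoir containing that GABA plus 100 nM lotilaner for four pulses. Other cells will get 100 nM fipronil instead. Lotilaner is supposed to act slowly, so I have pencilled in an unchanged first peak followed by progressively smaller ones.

Redraw the first lotilaner peak above control, at roughly 130%. This allosteric antagonist can potentiate when it first arrives with low GABA, which slow binding alone would never predict. Let that response sag, ending slightly above control at 30 seconds, then draw the remaining peaks level at about 70%. Draw fipronil inhibiting from the first pulse.

The evidence is limited, so check this on Thursday using a new cell for every run. Calculate 100 × test peak / last control peak for each pulse separately, since averaging could cancel the rise against the later block.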